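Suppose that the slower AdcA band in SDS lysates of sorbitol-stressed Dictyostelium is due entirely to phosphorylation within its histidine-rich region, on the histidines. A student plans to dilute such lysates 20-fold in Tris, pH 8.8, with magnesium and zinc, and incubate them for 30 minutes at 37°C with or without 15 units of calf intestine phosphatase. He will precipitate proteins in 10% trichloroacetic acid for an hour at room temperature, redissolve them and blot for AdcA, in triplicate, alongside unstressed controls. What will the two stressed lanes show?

Phosphohistidine holds its phosphate through a phosphorus–nitrogen bond. Unlike the esters of phosphoserine, phosphothreonine and phosphotyrosine, this bond is fairly stable in alkali but hydrolyses readily in acid. A phosphatase test only works if the modification survives in the sample without enzyme, so each handling step matters.

Thirty minutes at pH 8.8 and 37°C should leave most of it intact. The precipitation is much harsher. Ten percent trichloroacetic acid is about 0.6 M, with a pH below 1, where phosphohistidine at room temperature lasts roughly minutes to tens of minutes, depending on the site. An hour should remove most or all of it, and both samples receive this treatment.

The two stressed lanes will therefore look essentially alike, with AdcA collapsed to the faster position of the unstressed controls. At most, a faint slower remnant may persist without enzyme. Alkaline phosphatase can hydrolyse phosphohistidine, but this blot cannot show that it did, because the acid erases the shift anyway.

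He should omit the acid and stop the reactions in mildly alkaline SDS sample buffer with EDTA, without boiling. If the samples need concentrating, he can use cold acetone or ultrafiltration. With untreated stressed lysate run alongside as a reference, the shift should then persist in the mock incubation and disappear with active phosphatase.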